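When does "nothing happened" mean that the stimulus was too small?

To label scattered mouse neurons, researchers inject a dilute driver vector that switches on a fluorescent one. A dilution that suits the hippocampus can leave cerebellar Purkinje cells dark, probably because switching depends on vector copies and background expression, which differ between cell types. More driver lights some up.

In Chlamydia, severe tryptophan starvation reduces transcript beyond certain tryptophan codons. Merely omitting tryptophan from the medium can stall growth without producing this loss in a susceptible gene, probably because the shortage is too mild.

In both, an input sufficient for one response leaves another undetected.

**Exercise**

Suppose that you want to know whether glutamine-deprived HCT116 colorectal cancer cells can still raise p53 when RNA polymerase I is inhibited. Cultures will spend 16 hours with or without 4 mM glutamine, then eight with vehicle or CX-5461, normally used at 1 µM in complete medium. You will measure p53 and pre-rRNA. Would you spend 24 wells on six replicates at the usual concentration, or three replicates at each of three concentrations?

**Solution**

The first design entrusts a new condition to a dose established in another. If the threshold has moved, every replicate will repeat the same misleading negative. Here 1 µM corresponds to the hippocampal dilution or the mild starvation, and the deprived cells to the dark neurons or the unchanged transcript. You could wrongly decide that glutamine is indispensable for signalling to p53. The cases share only a pattern, since the cause of this resistance is unknown.

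Take the second design. Without glutamine, 1 µM can leave even pre-rRNA unchanged, and p53 stays flat although uL5 and uL18, the ribosomal proteins that relay the stress, are still made. About 10 µM can restore both responses. Test vehicle, 1, 3 and 10 µM in each medium, normalise to that medium's vehicle, and choose the lowest dose that moves both readouts. Investigate downstream steps only if pre-rRNA falls and p53 fails to follow.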